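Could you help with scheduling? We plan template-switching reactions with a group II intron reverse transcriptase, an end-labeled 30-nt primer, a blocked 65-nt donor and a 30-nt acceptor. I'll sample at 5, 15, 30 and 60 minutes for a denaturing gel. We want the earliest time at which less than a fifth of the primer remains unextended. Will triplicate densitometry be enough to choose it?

Your longer bands could each hide several products, which matters whenever size is taken as proof of origin. In plant gene editing, for example, a correctly sized PCR junction can appear without a heritable replacement, possibly because introduced DNA recreates the junction and lands at the wrong locus. In your reaction, jumps onto a second donor, or direct starts by free primer, could pass for acceptor switches.

However, you are asking only how much primer remains. Every one of those routes extends the primer and removes it from the 30-nt band, so confusing them cannot change your answer.

Go ahead with triplicates. Divide the unextended primer signal by total lane signal, and choose the earliest time at which all three values fall below 0.2.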